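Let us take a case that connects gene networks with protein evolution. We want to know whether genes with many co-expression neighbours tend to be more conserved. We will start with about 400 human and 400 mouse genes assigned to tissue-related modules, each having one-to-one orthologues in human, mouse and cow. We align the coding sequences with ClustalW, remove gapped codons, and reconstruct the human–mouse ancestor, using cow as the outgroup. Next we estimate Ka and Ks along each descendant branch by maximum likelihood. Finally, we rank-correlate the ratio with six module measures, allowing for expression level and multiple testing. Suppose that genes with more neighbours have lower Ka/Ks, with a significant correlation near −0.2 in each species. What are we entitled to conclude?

Ka/Ks compares amino-acid-changing substitutions with synonymous ones, so a low value indicates protein constraint provided the denominator is trustworthy. One concern is that repeated changes at synonymous sites have saturated Ks. Human–mouse divergence, however, is roughly 0.5 to 0.6 substitutions per synonymous site in total, and each branch carries only part of that, with more on the mouse side. Maximum likelihood corrects for multiple hits well in this range, and serious trouble would require values well above one. Cow is close enough to be a useful outgroup. Short genes will have noisy ratios, but such noise would tend to weaken a rank correlation.

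Alignment mistakes can also imitate amino acid change, and removing gapped codons does not eliminate them all. To create this result, they would have to be common and concentrated in poorly connected genes. One-to-one mammalian orthologues generally align well, provided the reading frame is preserved, and ranks limit the influence of a few inflated values.

If connectivity had no relationship with conservation, the most obvious source of a spurious negative correlation would be expression level, since abundant transcripts are measured more reliably and their proteins evolve slowly. That has been allowed for, so little correlation would be expected from this source. Related properties, such as expression breadth or tissue function, could still contribute, but they bear on why the association exists.

The justified conclusion is that, among these module genes, those with more co-expression neighbours tend to have more conserved proteins in both lineages, consistent with stronger purifying selection, beyond what measured expression level explains. The association is modest, since a correlation of −0.2 corresponds to about 4% of the variation in ranks. It does not establish that connectivity causes the constraint, or that the pattern extends to genes outside these modules.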